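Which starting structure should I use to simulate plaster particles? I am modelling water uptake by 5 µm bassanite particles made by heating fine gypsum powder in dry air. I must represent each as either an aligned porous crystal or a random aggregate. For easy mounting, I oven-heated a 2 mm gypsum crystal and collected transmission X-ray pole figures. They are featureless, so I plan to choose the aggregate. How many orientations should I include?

Best answer: Measure gypsum that was already 5 µm when heated before you choose either model. Heat that powder uncovered at 130 °C for one hour, disperse it in absolute ethanol onto carbon-coated grids, and take quick electron diffraction patterns across several particles. If each gives one consistent bassanite spot pattern, model aligned porous crystals.

Your large crystal probably retained water internally and recrystallized from solution, scrambling its orientation. Micrometre grains let water out and can stay aligned. Using those pole figures could therefore fill your simulation with grain boundaries that your particles lack.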